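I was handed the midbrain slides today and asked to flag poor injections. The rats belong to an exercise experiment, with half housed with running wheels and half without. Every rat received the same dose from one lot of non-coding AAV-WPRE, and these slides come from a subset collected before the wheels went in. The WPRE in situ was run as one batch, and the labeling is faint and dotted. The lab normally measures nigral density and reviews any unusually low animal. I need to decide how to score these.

Faint dots make me ask whether density is a fair measure here. It becomes unfair when a vector without an open reading frame is set against one that encodes a protein. The coding RNA fills cells while the other tends to stay punctate, so a good null injection can look like a low dose.

These rats, though, all received one construct from one lot, and they had not yet been treated differently. Whatever the cells do with this RNA should apply across the whole set. There is no coding group to make the rest look weak. A rat far below the others really does deserve a second look.

I'll use the lab's normal procedure. I will outline the nigra at matched levels, keep the imaging settings fixed, subtract background, and average the density for each rat. Then I'll apply the same review rule to all of them. For any low animal, I'll check section quality and the needle track before calling it a poor injection. I don't need separate criteria or an extra assay for this job.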